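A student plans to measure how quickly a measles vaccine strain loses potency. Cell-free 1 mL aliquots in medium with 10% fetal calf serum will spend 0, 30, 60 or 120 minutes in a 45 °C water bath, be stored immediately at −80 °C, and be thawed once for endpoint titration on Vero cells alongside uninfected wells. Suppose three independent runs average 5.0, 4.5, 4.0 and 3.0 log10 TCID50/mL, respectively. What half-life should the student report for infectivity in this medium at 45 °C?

Every aliquot is frozen and thawed before titration, and measles is an enveloped virus that can lose infectivity that way. To alter the half-life, however, freezing would have to destroy a different fraction of the virus at different heating times. Here all samples, including the zero-minute one, undergo a single cycle in the same volume and medium, with 10% serum to protect them. A shared fractional loss lowers every log titre by the same amount and leaves the slope unchanged. Even if freezing halved the infectivity, all four points would simply move down by 0.3 log10, so the decay rate can be read directly from the data.

The titre falls by 0.5 log10 at 30 minutes, 1.0 at 60 minutes and 2.0 at 120 minutes. These points lie on a straight line, as expected for first-order inactivation, with a slope of −1/60, or −0.0167 log10 per minute. The corresponding rate constant is 2.303 × 0.0167, or about 0.038 per minute.

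A halving of infectivity is a fall of 0.301 log10, so the half-life is 0.301 × 60 = 18.1 minutes. Endpoint titration does not justify that decimal place, and the uncertainty is best expressed by fitting each of the three runs separately and giving the spread of their half-lives.

The student should report a half-life of about 18 minutes at 45 °C in medium with 10% fetal calf serum.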